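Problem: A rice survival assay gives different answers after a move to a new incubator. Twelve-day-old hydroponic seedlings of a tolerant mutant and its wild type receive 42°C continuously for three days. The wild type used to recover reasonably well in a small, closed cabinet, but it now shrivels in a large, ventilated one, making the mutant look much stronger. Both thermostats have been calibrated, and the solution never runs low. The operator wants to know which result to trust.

The usual fix is to shorten heating until the old survival rate returns, but this overlooks whether the cabinets impose different stresses. Ventilation may lower humidity, letting shoots lose water faster than submerged roots absorb it. Over several days, that loss can outweigh the benefit of evaporative cooling.

Check: Log temperature and relative humidity at leaf height in both cabinets. Calculate vapor pressure deficit in kPa as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C.

Remedy: The essential step is to heat both genotypes at two controlled humidities, about 65% and nearly 100%. Select a duration that avoids total death or survival. Use three independent batches of about 50 plants per group, and score ten days later.

Interpretation: Both earlier results may be valid. A mutant lead that contracts in humid air partly reflects water retention, while a residual lead suggests other defenses. Always report humidity alongside survival.

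Confirmation: Evidence across varieties is sparse. Measure leaf water content and leaf and solution temperatures. Dehydration is likely if plants in drier air lose more water and die more often while running no hotter.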